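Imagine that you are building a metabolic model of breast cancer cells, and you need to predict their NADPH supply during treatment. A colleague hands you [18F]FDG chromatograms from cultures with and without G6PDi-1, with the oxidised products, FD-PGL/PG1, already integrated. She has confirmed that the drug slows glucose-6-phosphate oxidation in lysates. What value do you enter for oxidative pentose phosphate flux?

You cannot get one from that peak. A drug that blocks the natural reaction may send tracer metabolism either way. G6PDi-1, like DHEA, can boost uptake and FD-PGL/PG1, so your model might invent extra NADPH. Yet removing G6PD lowers this metabolite, whereas removing its relative H6PD hardly matters.

So ask her to test the drug against vehicle on FDG-6-phosphate, then label intact cells after separate knockdowns to see which lowers the peak. Measure native flux independently. And because laboratories get differing answers, check this pattern in her cells.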